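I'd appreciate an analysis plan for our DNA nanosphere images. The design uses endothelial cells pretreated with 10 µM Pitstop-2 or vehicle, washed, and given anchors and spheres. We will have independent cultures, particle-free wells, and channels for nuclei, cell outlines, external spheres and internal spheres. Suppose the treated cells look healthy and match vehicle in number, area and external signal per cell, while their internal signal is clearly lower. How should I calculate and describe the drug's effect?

You can use the ordinary comparison with vehicle. That comparison becomes misleading when pretreatment also lowers the surface signal, as it can with DNA nanospheres on endothelial cells, or leaves fewer or smaller cells to image. In the case you describe, equally numerous, equally sized, healthy cells carry the same external signal. There is no lost binding to account for.

1. Confirm that treated and vehicle wells were imaged with the same settings and that the signal is not saturated. Choose fields by the same rule in both groups.

2. Use the nuclei and outlines to define individual cells, applying one set of segmentation settings to every image.

3. Measure the internal signal in each cell and subtract the background from particle-free wells that went through the same staining.

4. Average the corrected values within each well, and then across replicate wells from the same culture. Treat independent cultures as your replicates, since cells sharing a well are not independent.

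5. For each culture, calculate the percentage reduction as 100 × (1 − treated internal signal per cell / vehicle internal signal per cell). Plot those values and give their mean with a confidence interval.

6. Show the external signal, cell counts and areas beside that plot, each relative to its own vehicle value. Keep the two particle channels separate, because intensities from different dyes are not comparable.

You do not need to see extra spheres piling up outside to accept the result, as an unchanged surface signal is sufficient. You also have no reason to spend wells on a particle titration or to adjust the percentage for attachment.

Report that Pitstop-2 reduced nanosphere entry by the calculated amount, and describe this as consistent with a contribution from clathrin-mediated uptake.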